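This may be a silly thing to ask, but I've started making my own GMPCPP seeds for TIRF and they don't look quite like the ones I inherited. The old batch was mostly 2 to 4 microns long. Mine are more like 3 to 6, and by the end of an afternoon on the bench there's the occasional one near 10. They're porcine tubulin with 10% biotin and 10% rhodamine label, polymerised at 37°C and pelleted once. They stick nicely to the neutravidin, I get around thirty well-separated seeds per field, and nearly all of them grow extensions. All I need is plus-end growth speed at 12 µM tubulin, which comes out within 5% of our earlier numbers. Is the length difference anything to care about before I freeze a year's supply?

No, go ahead and freeze them. Seed length doesn't set plus-end growth speed, and your density, nucleation and agreement within 5% show that the batch works. Length varies between preps, and the occasional long seed probably comes from end-to-end annealing on the bench.

- Snap-freeze single-use aliquots of 2 to 5 µl in liquid nitrogen and store at -80°C or in nitrogen.
- Thaw quickly at 37°C and keep them at room temperature, because they depolymerise on ice.
- Test one thawed aliquot to set your working dilution for the year.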